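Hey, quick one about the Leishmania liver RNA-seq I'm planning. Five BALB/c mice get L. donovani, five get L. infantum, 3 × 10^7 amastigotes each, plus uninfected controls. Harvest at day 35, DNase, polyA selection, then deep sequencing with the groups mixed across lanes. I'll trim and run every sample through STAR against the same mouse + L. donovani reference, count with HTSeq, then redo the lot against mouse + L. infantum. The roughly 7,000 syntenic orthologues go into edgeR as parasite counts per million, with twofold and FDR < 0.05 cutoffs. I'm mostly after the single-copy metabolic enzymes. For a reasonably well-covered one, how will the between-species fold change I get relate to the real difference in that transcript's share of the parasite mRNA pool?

The main thing that differs between your groups, besides expression, is how well their reads match the reference. In each run one species maps to its own genome and the other to a relative's, so mapping losses needn't cancel. But L. donovani and L. infantum are over 99% identical across typical coding sequences, which means roughly one mismatch or fewer per read, well within STAR's tolerance. A false twofold change would require losing half of one species' reads for that gene. For a single-copy enzyme I'd expect a few percent at most, and your reciprocal run should expose exceptions.

Counts per million also ignores length, but you're comparing a gene with its orthologue over the same annotated interval in each run. These enzymes are nearly identical in length, so that factor cancels. A truncated annotation would be an isolated problem, likely visible as disagreement between references.

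Then there is the denominator. Using parasite counts removes differences in liver burden, although your total covers the orthologues and omits some multicopy families. Even if the omitted share were 20% in one species and 30% in the other, ratios would shift only about 1.14-fold.

So for a reasonably covered single-copy enzyme, your fold change should closely track the real difference in its share of parasite mRNA, within sampling error, and both references should give nearly the same value. A true twofold difference should read as about twofold, though one that close to your cutoff could land on either side.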